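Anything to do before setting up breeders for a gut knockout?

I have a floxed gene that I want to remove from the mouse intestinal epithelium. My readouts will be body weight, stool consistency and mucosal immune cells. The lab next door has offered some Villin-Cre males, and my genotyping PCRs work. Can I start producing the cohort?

Ask for the allele or stock number first, because lines called Villin-Cre differ in how thoroughly they delete. Crypts that miss recombination keep supplying normal epithelium, which can apparently hide a whole-animal phenotype.

Take Lsd1. The constitutive Robine line, Tg(Vil1-cre)20Syr, tends to spare a tenth to two-fifths of the lining, and the mice look well. JAX 021504 deletes fully, giving diarrhea and poor growth. I would start with that stock even though the neighbor's males are free.

Breed just a few Cre-positive fl/fl animals initially. Make Swiss rolls of duodenum, jejunum, ileum and colon, and stain for your protein, using stroma as a positive control if it expresses the gene. For each segment of each mouse, escape equals positive crypts divided by crypts scored. A deletion band cannot give you that fraction.

Scale up only when escape is near zero, and switch drivers if patches keep appearing. Count again at the endpoint. Experience is mixed between labs and recombination depends on the floxed allele, so let your own sections decide.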